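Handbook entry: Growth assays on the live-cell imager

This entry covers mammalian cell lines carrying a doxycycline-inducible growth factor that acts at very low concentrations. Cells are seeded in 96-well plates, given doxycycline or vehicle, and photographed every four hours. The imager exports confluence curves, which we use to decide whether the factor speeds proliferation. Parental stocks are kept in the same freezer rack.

1. Give parental and engineered cells identical doxycycline series, including zero. Leaky expression may already stimulate growth, which induced versus vehicle would conceal.
2. Compare their growth rates at each dose across independent runs, correcting for multiple tests. This preserves any gain present without induction.
3. Measure the factor's transcript in both lines, because uninduced cells may represent a low dose.
4. Confirm with an independent clone, since integration site can also affect growth.
5. Rely on induced versus vehicle only when uninduced expression and growth match the parent's, because the baseline is then sound.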